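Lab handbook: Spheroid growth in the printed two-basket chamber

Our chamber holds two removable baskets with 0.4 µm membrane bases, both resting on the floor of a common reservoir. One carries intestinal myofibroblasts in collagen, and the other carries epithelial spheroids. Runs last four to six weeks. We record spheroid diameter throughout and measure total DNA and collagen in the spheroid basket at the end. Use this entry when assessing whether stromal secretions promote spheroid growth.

Confirm that the stromal cells stayed in their basket before interpreting growth. Motile cells can appear in a neighboring compartment in about three weeks despite fine membranes, adding size, DNA and collagen while the recipient remains healthy. The route is unknown, though the common floor is a candidate. Evidence is thin, experience varies between labs and these precautions are unvalidated, so check what happens in our chamber.

1. Use myofibroblasts carrying a stable fluorescent label. Everything else depends on recognizing them, and dyes fade through dilution over a run. Shape and collagen I staining cannot establish origin.

2. Include cell-free gel controls and a chamber pairing stroma with an empty basket. Cells in that basket demonstrate crossover. A clean basket does not clear the other chambers, since spheroids might attract cells.

3. Examine the floor, basket walls and spheroids every week, noting whether extra growth precedes any arrivals. If imaging is poor, fix spare chambers around weeks two and three so that the timing is not lost.

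4. Photograph the spheroids before lifting or rinsing, which could dislodge a surface layer. Stain the floor and both membrane faces for nuclei to reveal stray cells.

5. Test the spheroids and any coating for the label before interpreting bulk assays, because those assays count material from either origin. Use stromal gel as the positive control and unexposed spheroids as the negative. This is the decisive check.

6. Record the fraction of chambers affected and calculate the effect with and without them to show their influence. If cells crossed, try suspended baskets or a fresh reservoir at each feed, then recheck.

7. Feed separate spheroids filtered conditioned medium. Matching growth supports contact independence. A negative result is inconclusive, as signals may be unstable or reciprocal.

For unverified runs, record any benefit as a co-culture effect with contact not excluded.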